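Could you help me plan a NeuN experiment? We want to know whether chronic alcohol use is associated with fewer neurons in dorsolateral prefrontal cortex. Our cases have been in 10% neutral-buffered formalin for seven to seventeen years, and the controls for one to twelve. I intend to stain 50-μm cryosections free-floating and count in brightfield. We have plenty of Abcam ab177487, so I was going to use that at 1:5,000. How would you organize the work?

Order Abcam ab104224, a mouse monoclonal, before you use up any sections. With citrate retrieval at your dilution, ab177487 performs well on cortex fixed for a year, yet detects next to nothing from five years on. All your cases are past that point, while your newest controls would stain well, so you could blame alcohol for a staining failure. Neurons remain plentiful with ab104224 even at twenty years.

First, rework the donor list. The mouse antibody also loses some intensity over time, so pair cases and controls by years in formalin. Your groups overlap at seven to twelve years, and you will need longer-fixed controls to use the remaining cases.

Second, set up a small test, because not every lab sees the same pattern. Cut neighboring sections from your seventeen-year blocks for the two antibodies. Do the same with briefly fixed cortex, and reserve sections that will receive no primary.

Third, stain them. Put the sections into tubes containing 10 mM sodium citrate and 0.05% Tween 20 at pH 6.0, give them 20 minutes in a boiling bath, and move them onto ice. Block as usual, then leave them in primary at 1:5,000 for 18 hours at room temperature. Use biotinylated anti-mouse IgG for ab104224 and anti-rabbit for your current antibody. Finish with avidin-biotin complex and 10 minutes in glucose oxidase-nickel-DAB.

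Fourth, look for failures. Blank briefly fixed tissue calls for reagent troubleshooting. If both antibodies fail in the old blocks alone, explore other primaries, dilutions or retrieval. This test won't tell you why a stain failed or exclude modest fading. Nor will a pale Nissl stain prove that neurons have died, since it fades as well.

Finally, choose. Your stock is usable if it shows abundant neurons at both extremes and at least as many as ab104224. If the mouse antibody shows more, stain every matched pair with it.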